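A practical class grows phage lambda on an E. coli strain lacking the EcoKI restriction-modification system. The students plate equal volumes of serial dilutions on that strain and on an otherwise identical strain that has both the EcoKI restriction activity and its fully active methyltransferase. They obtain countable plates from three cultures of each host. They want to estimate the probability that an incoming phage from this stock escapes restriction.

Let N be the number of phages plated that would form plaques on the control. On the defended host, each survives its first infection with probability p, and its descendants go on to make a visible plaque with probability q. The expected count is Npq, so efficiency of plating equals pq.

Progeny yield enters this expression only through q. If a defense merely lowers yield in every cycle, both p and q can stay near one despite substantial protection. Such a defense calls for measuring multiplication in liquid.

This host, however, has an active methyltransferase. A phage that escapes restriction produces methylated descendants, which EcoKI no longer attacks. Later cycles proceed as on the control, leaving no repeated yield loss for the count to miss. Thus q is approximately one, and the ordinary plating ratio estimates the desired probability:

p = titer on the restricting host / titer on the control host.

The students should calculate each titer as plaques divided by the product of plated volume and dilution, take the ratio for each replicate, and report the mean and spread of its logarithm.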